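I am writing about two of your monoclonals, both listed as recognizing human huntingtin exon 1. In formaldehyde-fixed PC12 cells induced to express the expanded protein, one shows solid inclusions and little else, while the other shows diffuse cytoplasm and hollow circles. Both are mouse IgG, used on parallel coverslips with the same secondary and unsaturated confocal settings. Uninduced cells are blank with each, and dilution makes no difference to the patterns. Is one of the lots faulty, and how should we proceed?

Probably neither lot is faulty. Different exon 1 clones can outline or fill the same inclusion, and the blank uninduced cells support both being specific.

Please send us the clone names so we can check their epitopes. Antibodies to the C-terminus or the mixed segment between the proline repeats tend to label diffuse protein and inclusion rims. Those to the pure proline repeats can label interiors but show little diffuse protein. Your rings therefore probably reflect different epitope availability in rim and core, whose cause is unknown. Antibody depletion at the surface can also produce rings, but is less likely when concentration makes no difference.

We suggest proceeding in this order:

1. Costain without retrieval, which could alter the difference you are testing. Use subclass-specific secondaries if the subclasses differ, label the monoclonals directly, or substitute a rabbit antibody to the C-terminus of exon 1 for the ring-forming one. Compare line profiles through inclusion centers. If one antibody fills the other's rings, the core is neither empty nor generally closed to IgG. A fluorescent tag can confirm that protein is present, but not that antibodies can enter.
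2. To test for masking, treat separate fixed coverslips with about 90% formic acid for one to five minutes, wash thoroughly and stain alongside untreated ones. Rings filling in would support masking, although persistent rings would not exclude it. Use coated glass and a fume hood, and expect to lose fluorescent protein signal. Citrate heat retrieval is a gentler alternative.
3. If doubt remains, compare both antibodies on a western blot and a filter trap of induced and uninduced lysates. The solid-staining one may favor aggregates, but this need not mean it recognizes a particular fold, since closely packed epitopes probably let both antibody arms bind.

For your experiments, count inclusions detected in either channel, scoring each as ringed, filled or unlabeled for each antibody, because even a solid-staining clone can miss some. Use the ring-forming antibody to follow diffuse protein, without treating either intensity as total huntingtin. If an earlier lot of the same clone behaved differently under this protocol, or the rings do not coincide with inclusions, please send us the lot numbers and images so we can investigate.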